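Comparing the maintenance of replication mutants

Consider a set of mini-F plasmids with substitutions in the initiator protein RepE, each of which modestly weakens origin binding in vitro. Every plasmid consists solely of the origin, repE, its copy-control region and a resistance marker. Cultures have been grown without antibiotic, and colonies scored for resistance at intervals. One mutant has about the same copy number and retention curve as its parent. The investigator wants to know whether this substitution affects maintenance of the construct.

A hasty report would quote the final percentage of resistant colonies as the stability, overlooking differences in starting fraction and generations elapsed. Convert the counts to loss per generation with L = 1 − (Fₙ/F₀)^(1/n), where F is the resistant fraction and n is the number of generations. Use early samples, while resistant colonies are plentiful, and calculate L separately for independent cultures. Then report the mutant-to-parent ratio with its confidence interval, together with copy number.

A ratio near one needs further work when the mutation lies in a partition gene expressed beside its own centromere. That arrangement can conceal a substantial defect, which is sought by supplying the operon from a second low-copy plasmid to a centromere-only test plasmid. The present constructs, however, contain neither partition genes nor a centromere, so that concern does not apply.

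The usual reading therefore stands. If the interval is narrow and includes one, conclude that the substitution has no detectable effect on maintenance of this construct under these growth conditions.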